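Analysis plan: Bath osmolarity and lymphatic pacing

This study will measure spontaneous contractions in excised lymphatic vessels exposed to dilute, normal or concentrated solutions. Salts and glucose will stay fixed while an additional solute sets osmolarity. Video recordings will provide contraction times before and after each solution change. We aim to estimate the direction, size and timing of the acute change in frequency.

We will first establish that the added solute preserves frequency at constant osmolarity. We will use mannitol, because sorbitol slows rat diaphragmatic lymphatics by roughly a fifth to a half at relevant doses. Its dose would track osmolarity, a confound that survives baseline normalization.

Because high glucose can also inhibit contractions, validation will begin by choosing a level that preserves the frequency seen at about 5 mM. Vessels at 37°C will then spend 5 minutes in glucose-only solution and 20 in equally osmolar mannitol control. Their period of agreement with vessels kept in glucose-only solution will define the admissible window. About 20 minutes is expected for rat diaphragm with 16.5 mM glucose, but other tissues may differ.

All mannitol exposure will count toward that limit. Specimens will therefore equilibrate in non-suppressive glucose-only solution before a 5-minute mannitol baseline and one osmometer-verified challenge.

For each minute, we will divide frequency by baseline and subtract the corresponding ratio in time-matched mannitol controls. Peak and late effects will be reported separately, excluding observations beyond the window.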